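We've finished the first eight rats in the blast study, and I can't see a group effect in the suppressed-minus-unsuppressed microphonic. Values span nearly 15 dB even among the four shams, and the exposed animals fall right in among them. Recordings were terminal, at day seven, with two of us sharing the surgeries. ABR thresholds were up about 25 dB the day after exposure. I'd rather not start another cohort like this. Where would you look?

I'd look first at recording differences between animals, especially electrode contact and fluid at the round window. With four per group, a 15 dB sham spread could hide a sizable effect. The quickest check is to express each residual relative to its own unsuppressed microphonic, then plot raw and normalized values by surgeon and date. If the shams tighten, most of the scatter is recording gain. Keep both measures, since normalizing can also hide broad damage.

I'd work through the causes in this order:

1. The preparations differ. Standardize electrode and reference positions, wick the niche dry, hold the animal at 37 to 38 °C, and calibrate in each ear. Check CAP thresholds at the start and end, treating a shift above 10 dB as a failing preparation.

2. The ears recovered. A 25 dB shift on day one can largely resolve within a week, and after blast some may be conductive. Check any eardrum notes or later ABRs, and count outer hair cells if you kept the cochleae. Normal thresholds and counts would make a true null plausible.

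3. The residual is unreliable. Subtract complex values rather than magnitudes, and interleave the conditions. Estimate noise by subtracting two unsuppressed averages, and flag points less than 6 dB above it rather than dropping them, since they may be your damaged ears.

4. The tones missed the injury. The residual mainly reflects the region the suppressor acts on, so cover the frequencies where the ABR shifted and average neighboring points.

Before another cohort, each of you should record two or three shams, lifting and replacing the electrode three times per ear. Aim for agreement within about 3 dB. Then balance groups across surgeons, work blind, and add otoscopy, ABRs and DPOAEs at baseline, day one and day seven. If the shams still scatter, make the within-animal ABR and DPOAE changes your primary outcomes.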